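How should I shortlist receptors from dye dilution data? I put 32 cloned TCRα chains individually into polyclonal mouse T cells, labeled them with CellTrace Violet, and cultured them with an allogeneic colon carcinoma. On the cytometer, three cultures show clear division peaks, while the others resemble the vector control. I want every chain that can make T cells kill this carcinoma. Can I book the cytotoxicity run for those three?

Division peaks appear when a stimulator drives T cells through mitosis, which killing does not require. Your undivided cultures could therefore hide killers, perhaps half of all you have, though evidence is thin and sensitive readouts may miss fewer. Repeat with carcinoma cells and, in parallel, mitomycin-treated splenocytes sharing the carcinoma's MHC haplotype. Advance chains that significantly exceed their syngeneic and unstimulated backgrounds and control T cells with **either** stimulator. Then keep those that kill the carcinoma above control levels while sparing a syngeneic tumor. Test some double negatives for killing too.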